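To measure how a mouse retrovirus copies RNA into DNA, researchers permeabilize its particles and supply building blocks. Recovering intact cores seems a sensible guide to good conditions. Yet GTP stabilizes cores without restoring full synthesis, whereas ATP does both. The reason is unknown.

Embryologists meet a similar trap when judging whether worm gut cells have rotated. Nuclei can settle above and below the gut cavity although their cells never turned. Both convenient signs can survive the failure of the process they supposedly report.

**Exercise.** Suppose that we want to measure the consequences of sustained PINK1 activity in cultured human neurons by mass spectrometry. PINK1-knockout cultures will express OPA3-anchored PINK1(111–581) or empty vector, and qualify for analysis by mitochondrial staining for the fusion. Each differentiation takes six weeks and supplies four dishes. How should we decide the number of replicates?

**Solution.** Replication depends on effect size, which here is being assumed from location. Like intact cores or repositioned nuclei, staining may overpromise. No number of replicates would then help, and we might conclude that PINK1 activity changes nothing.

Anchored PINK1 can be abundant without detectable ubiquitin or Parkin phosphorylation, even on depolarization, probably because it avoids the TOM import complex. Published results conflict, and neurons need their own test.

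Spend the first cultures comparing the fusion with wild type, inactive D384A and HSP60-presequence PINK1(111–581), which keeps both TOM delivery and the required helix starting at Ile111. Measure phospho-Ser65 ubiquitin, initially after three hours of vehicle or 10 µM CCCP. Calculate replicates only for a construct and condition that show activity.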